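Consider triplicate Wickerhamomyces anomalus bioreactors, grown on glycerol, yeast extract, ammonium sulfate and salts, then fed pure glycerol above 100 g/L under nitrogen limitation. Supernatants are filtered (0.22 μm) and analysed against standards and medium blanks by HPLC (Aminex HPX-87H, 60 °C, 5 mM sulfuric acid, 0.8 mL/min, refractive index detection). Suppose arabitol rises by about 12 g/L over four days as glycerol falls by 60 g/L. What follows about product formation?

I'll follow the carbon. Consuming 60 g/L of glycerol supplies about 1.95 mol of carbon per litre, and 12 g/L of arabitol holds about 0.39 mol, or a fifth. The rest can reasonably become carbon dioxide, biomass, storage compounds and volatile products such as ethyl acetate, so the gap doesn't trouble me. Glycerol barely evaporates, and yeast extract cannot plausibly explain such a steady accumulation.

Next I ask what gets left behind. Filtration removes intracellular arabitol with the cells, making total synthesis somewhat higher than measured, but that does not affect the extracellular titre. Dissolved arabitol passes through the filter and is stable in dilute acid at 60 °C.

At the detector, could something else count as arabitol? Refractive index is unselective, and other polyols elute nearby. However, glycerol elutes well after arabitol on this column, and blanks account for medium components. Overturning the result would require many grams per litre of a coeluting product, which is unlikely given that arabitol is a characteristic polyol of this yeast.

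I conclude that the cultures convert glycerol into extracellular arabitol, with a net yield of about 0.20 g/g and an average productivity of about 3 g/L per day, assuming little volume change over that interval.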